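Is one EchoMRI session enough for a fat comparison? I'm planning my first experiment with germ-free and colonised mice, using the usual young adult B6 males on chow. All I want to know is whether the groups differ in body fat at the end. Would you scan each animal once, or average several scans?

Neither will settle it. Germ-free fat readings shrink by a variable amount, up to half, after death and removal of the enlarged caecum, probably because its contents partly register as fat.

Weigh fat depots instead. Have one person weigh each culled mouse and remove and weigh its caecum, which would reveal the group. A second, blinded person then dissects interscapular brown, inguinal white and visceral white fat along fixed boundaries. Compare each in grams. You capture only part of total fat, but exclude caecal contents. Use these weights as your main index of adiposity.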